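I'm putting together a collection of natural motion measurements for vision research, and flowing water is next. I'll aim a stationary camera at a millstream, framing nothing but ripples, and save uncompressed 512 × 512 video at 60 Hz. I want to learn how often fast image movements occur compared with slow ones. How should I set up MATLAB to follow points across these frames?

On ripples alone, PointTracker's usual 31 × 31 window and three pyramid levels generate big false jumps, which you would count as fast movements. Switch to BlockSize [129 129] with NumPyramidLevels 1, and expect fewer jumps and a longer wait.

You would also lose most tracks at a forward-backward threshold of 0.25 pixels, so use MaxBidirectionalError 8. That value works, though something in between might serve equally well.

Seed minimum-eigenvalue features throughout the video, follow them 32 frames either way, and build your histogram from the frame-to-frame displacements, noting which tracks you included.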